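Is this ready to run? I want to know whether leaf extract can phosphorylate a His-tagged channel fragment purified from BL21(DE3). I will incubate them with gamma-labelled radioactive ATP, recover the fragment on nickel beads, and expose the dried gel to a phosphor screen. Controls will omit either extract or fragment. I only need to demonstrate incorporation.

You are relying on a standard host, and hosts can bring activities that get charged to the experiment. Leftover sugar-pathway genes in E. coli K-12, for example, can hinder the attachment of foreign sugars to proteins. Likewise, a fragment can emerge from E. coli already phosphorylated, probably by the host, and on Phos-tag gels that mimics kinase activity.

That false signal requires a readout that sees old phosphate. Yours sees only radioactivity, and anything attached during expression is unlabelled. Occupied sites could lower incorporation, but cannot create it.

Go ahead with the fragment as purified, and with your two controls. A labelled band at the fragment's size, requiring both extract and fragment, will demonstrate newly added phosphate.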